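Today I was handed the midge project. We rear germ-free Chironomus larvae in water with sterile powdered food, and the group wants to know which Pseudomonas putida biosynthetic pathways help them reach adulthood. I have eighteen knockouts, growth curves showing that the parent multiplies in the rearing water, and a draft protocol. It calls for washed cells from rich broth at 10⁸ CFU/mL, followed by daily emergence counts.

These larvae eat bacteria, so that inoculum is also a meal prepared in rich broth. In mosquitoes, such a dose can completely conceal a mutant's defect, probably by supplying the missing nutrients. I don't know whether midges respond similarly, so I'll check directly.

I'll screen all eighteen from about 10³ CFU/mL, going higher only if wild type needs it, and run 10⁸ alongside to look for rescue. Weak growth is something I can measure by plating water and washed larvae. Fewer adults despite normal bacterial counts will point me toward a metabolic contribution.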